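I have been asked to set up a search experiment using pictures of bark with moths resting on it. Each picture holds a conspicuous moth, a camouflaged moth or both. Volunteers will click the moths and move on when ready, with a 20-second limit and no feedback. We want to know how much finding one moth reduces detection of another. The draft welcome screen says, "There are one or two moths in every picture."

That sentence is true, but it tells anyone who has found nothing to keep looking, while anyone with one moth may leave. Lone moths get extra effort and second moths do not. My baseline would rise and inflate the subsequent search miss (SSM) effect, possibly severalfold, though evidence on the size is thin.

I will write, "You may find zero, one or two moths," allow finishing without a click, and add some bare bark to keep that honest.

Each two-moth picture needs two single-moth versions, with the other moth replaced by a bark flake, spread across blocks. For each volunteer, I will calculate SSM = P(conspicuous found alone) × P(camouflaged found alone) − P(both found together). The product is what independent detection predicts.

In the pilot, I will compare total search times for single-moth hits and misses, counting timeouts as 20 seconds. If misses mostly run out the clock and false clicks are common, I should revisit the wording and interface. My report will quote the instructions and list single-moth and two-moth accuracy separately.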